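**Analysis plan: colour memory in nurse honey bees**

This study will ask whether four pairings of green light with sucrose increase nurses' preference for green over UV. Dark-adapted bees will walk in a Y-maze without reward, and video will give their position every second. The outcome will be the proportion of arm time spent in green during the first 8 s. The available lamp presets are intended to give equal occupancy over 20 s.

Recalibrate the lamps on occupancy over the first 8 s. At a 20 s match, UV loses most first entries and only overtakes later, so the presets would make an existing early preference for green resemble memory.

We will vary the intensity ratio to seek equal 8 s totals, then verify the setting in fresh nurses, examining first entries and second-by-second occupancy separately. Controls will see green four times without paired sucrose, because exposure alone reduces time in a colour. Learning will be estimated as the trained group's green share minus the controls' share, instead of minus 0.5.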